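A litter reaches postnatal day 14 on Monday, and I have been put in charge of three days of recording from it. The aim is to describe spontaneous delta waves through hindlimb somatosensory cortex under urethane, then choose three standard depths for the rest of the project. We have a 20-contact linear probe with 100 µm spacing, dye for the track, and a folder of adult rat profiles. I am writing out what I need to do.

The adult folder cannot supply my depths. In adults, delta flips abruptly near 400 µm and is most negative in layer V. In P14–16 pups I should expect a gradual change around 750–900 µm, within layers IV–V, and the greatest negativity in layer VI. It is tempting to shrink the adult map, but the layers are already about full thickness. The difference is that middle-layer excitation is still weak, leaving a layer VI generator whose return currents make the upper layers positive. Copying would put my reversal contact 350–500 µm too high, and shrinking would put it higher still.

My provisional depths are therefore 200 µm for positive waves, 850 µm for the minimum and 1,500–1,600 µm for negative waves. The first and last are only anatomical estimates.

Before committing to them, I will record several pups with the probe covering the whole cortex. The reference goes in the neck, since a nearby one would distort the profile.

For each pup, I will set the pia to zero, filter at 0.5–3 Hz and average the squared voltage on every contact. The trough counts as a reversal if simultaneous waves on its two sides have opposite signs. I will adopt the median depth and record the spread.

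Next I will read the layers from the dyed tracks. To undo shrinkage, I divide each section depth by the square root of processed area over original area. That calibrates the reversal against layers for this age.

If a profile remains doubtful, I will compute current source density as proportional to −[V(z+h) − 2V(z) + V(z−h)]/h² at depth z, with h = 100 µm, expecting mainly deep sinks.

Signals will be small, some pups may hardly reverse, and Monday's and Tuesday's may lack a clear deep peak. The evidence behind my starting depths is thin, so our own profiles decide the final ones.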